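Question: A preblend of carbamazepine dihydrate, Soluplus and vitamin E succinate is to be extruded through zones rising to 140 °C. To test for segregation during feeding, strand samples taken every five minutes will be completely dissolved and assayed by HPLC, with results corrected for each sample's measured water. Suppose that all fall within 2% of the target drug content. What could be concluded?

Model answer: Uneven water loss might seem to distort the contents, but the moisture correction removes that effect.

Heating a hydrate together with unmelted polymer does allow any temporary disorder to disappear unused. This drug probably dehydrates and recrystallizes before the carrier can take it up. Someone seeking an amorphous product would melt and cool the carrier, then add the hydrate just before intensive kneading.

Recrystallization can mislead only a measurement that responds to solid form, however. These samples are dissolved completely, and a carbamazepine molecule gives the same peak whether it came from a crystal or a glass. Crystals may well be present without changing the total.

The ordinary conclusion therefore holds. Drug content is on target and uniform across the sampled times, with no sign of segregation affecting the strand. Answering this question requires no change to the feeding or the assay.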